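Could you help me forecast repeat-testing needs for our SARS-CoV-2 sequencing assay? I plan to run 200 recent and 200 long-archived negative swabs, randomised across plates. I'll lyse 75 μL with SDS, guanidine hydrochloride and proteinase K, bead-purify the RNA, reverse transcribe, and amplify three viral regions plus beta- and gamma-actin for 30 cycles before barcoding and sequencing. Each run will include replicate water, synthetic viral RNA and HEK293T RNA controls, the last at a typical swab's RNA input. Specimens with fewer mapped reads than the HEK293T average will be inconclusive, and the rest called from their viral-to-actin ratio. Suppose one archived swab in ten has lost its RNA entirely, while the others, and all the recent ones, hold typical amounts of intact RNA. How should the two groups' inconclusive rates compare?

I'd expect both rates to be high and hard to tell apart, at roughly 50% for recent swabs and 55% for archived ones.

The tempting forecast is zero versus 10%, but look at where the cutoff sits. Your HEK293T control has a typical swab's input, so its average lands near the middle of the good specimens' read counts. Ordinary variation in recovery, PCR and sequencing will put about half of them below it. That means about 100 recent failures, against 20 empty plus 90 good archived swabs. The five-point gap is only about one standard error.

The exact baseline could shift considerably if HEK293T yields more or fewer actin reads than swab RNA, and randomising plates won't fix the cutoff. As written, budget for roughly 210 repeats, mostly unnecessary.

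I'd instead use a pilot to set the threshold well above the water controls but below the range of intact swabs. Then you should see close to zero versus 10%, or about 20 inconclusives, which will need fresh specimens.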